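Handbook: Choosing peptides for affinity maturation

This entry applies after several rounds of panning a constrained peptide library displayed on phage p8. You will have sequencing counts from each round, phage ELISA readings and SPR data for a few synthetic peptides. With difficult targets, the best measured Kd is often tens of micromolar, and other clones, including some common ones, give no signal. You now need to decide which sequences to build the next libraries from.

1. Advance any clone that enriched early and became dominant, even if ELISA and SPR are negative, alongside your best confirmed binder. Repeated multivalent selection can enrich binding too weak for either assay, and the weaker starter may improve further. Label it provisional, since growth artifacts occur and the success rate is unknown.

2. Titrate its phage to a usable signal and compete with a confirmed peptide binder. Inhibition suggests an overlapping site, while its absence leaves other sites possible.

3. Replace each non-cysteine position individually with NNK, pool, pan twice and sequence. This reveals important residues without needing a Kd. Drop the clone if recovery and preferences are unchanged without target.

4. Fully randomize each previously untouched loop in its own library, fixing the original binding loops, to find extra contacts. Stay on p8, because monovalent display can lose weak binders.

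5. Move about ten improved clones to p3, and mature those exceeding twice ELISA background.

6. Measure several folded synthetic descendants by SPR, because similar ELISA signals can hide very different affinities.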